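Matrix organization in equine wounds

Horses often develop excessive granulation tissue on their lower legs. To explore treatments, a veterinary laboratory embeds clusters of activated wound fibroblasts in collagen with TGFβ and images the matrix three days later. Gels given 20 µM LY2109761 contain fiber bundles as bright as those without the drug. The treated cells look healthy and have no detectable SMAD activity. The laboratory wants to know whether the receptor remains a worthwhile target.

Data like these can arise when a drug removes one stimulus and supplies another. In human skin fibroblasts, about 2 µM LY2109761 blocks both SMAD signaling and the ERK response to TGFβ, and remodeling subsides. At 20 µM, SMAD remains blocked, but the compound activates ERK and drives remodeling even without TGFβ. The cells survive, so an excessive dose looks just like a dispensable receptor.

To separate these explanations, first confirm that the activated horse cells remodel more with TGFβ in the gel than without it. A suitable measure is stack-averaged confocal reflection at 72 hours, taken in a fixed, cell-free area between clusters 900 µm apart.

The decisive experiment is a dose series run both with and without TGFβ. Apply 0.25, 0.74, 2.2, 6.7 and 20 µM inhibitor 90 minutes ahead of the growth factor, holding DMSO constant at no more than 0.2%. With few wells, favor roughly 2 and 5 µM, as 10 µM cannot be presumed safe.

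For each concentration, compute fractional inhibition as (T − D)/(T − C), using the signals from TGFβ alone (T), TGFβ with drug (D) and vehicle (C). Examine the points before fitting anything. Inhibition that rises and then falls reveals a rebound, and drug-only gels that exceed vehicle implicate the compound.

Alongside, assay SMAD activity, cell death and the ratio of phosphorylated to total ERK. The working dose is the smallest that silences SMAD and curbs remodeling with no increase in ERK activity or death. Where remodeling survives a high dose, reduce the dose before testing its MEK dependence with nontoxic PD0325901. Neither MEK nor ROCK inhibition identifies the trigger, because both also block the response to TGFβ.

The evidence is narrow. ERK was measured in flat cultures, MEK activity has not been shown to be sufficient, and relevance to living animals is unknown. Equine cells need their own curve.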